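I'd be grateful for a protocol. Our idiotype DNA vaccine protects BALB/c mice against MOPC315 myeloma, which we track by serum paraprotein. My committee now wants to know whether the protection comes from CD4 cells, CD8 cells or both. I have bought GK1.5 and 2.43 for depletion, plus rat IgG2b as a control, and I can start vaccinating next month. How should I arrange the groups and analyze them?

Tumor burden after depletion reflects everything the antibody did, to the tumor as well as to the host. Although MOPC315 is a plasma cell tumor, it reportedly expresses CD4, and anti-CD4 may curb its growth. That could cancel out lost immunity and make helpful CD4 cells look irrelevant or harmful. Your IgG2b group would not expose this. The evidence is slight, the size is unknown, and removal of regulatory T cells could also explain slower growth, so check your own stock.

First, before vaccinating anything, label your challenge cells with GK1.5 and 2.43. Block Fc receptors, add a viability dye, and run the isotype and spleen cells in parallel. Do the same with myeloma taken from untreated mice, gating away host lymphocytes, as culture may not predict expression in the animal.

Second, follow tumor growth in unvaccinated mice given each antibody or IgG2b. Any slowing is independent of the vaccine. If it also occurs in mice without T cells, suspect direct action over regulatory cell removal.

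Third, redesign the test for any marker the tumor carries. I would give naive mice negatively selected T cells from vaccinated or control donors, then challenge them. That tests sufficiency, and leaving the subset out tests necessity. You could instead delete the marker from the myeloma, confirming normal growth, intact vaccine protection and loss of the direct effect. Genetically deficient hosts are possible too, but priming will differ. Validate whichever you choose. Don't simply move the injections earlier, since antibody may still be circulating at challenge.

Fourth, for a marker the tumor lacks, give vaccinated and control mice either antibody or isotype. For CD8, start two days before challenge with 100 µg every other day for two weeks, then dose weekly, adjusting to measured depletion.

Finally, define protection as mean log paraprotein in controls minus that in vaccinated mice. Subtract protection under depletion from protection under isotype, checking that depleted controls sit well above the assay limit. This will not reliably remove direct killing. Unless that is excluded, unchanged or better protection leaves the subset's role open.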